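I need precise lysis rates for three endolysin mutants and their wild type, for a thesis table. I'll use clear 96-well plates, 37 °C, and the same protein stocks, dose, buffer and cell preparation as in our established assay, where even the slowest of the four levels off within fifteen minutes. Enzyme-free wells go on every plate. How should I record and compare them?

People usually worry about cells losing turbidity on their own, but your enzyme-free wells let you correct for that.

Comparing mutants with a normal reference does raise the question of whose clock to use. In certain mutant mice, an implantation signal given on the normal day fails simply because the uterus becomes ready later. Lateness only passes for failure, however, when the test ends before the stragglers respond. That is how endolysin mutants that lag for an hour get scored as inactive.

You already know when your slowest enzyme finishes under these exact conditions, so an ordinary short run is right. Start near an optical density of 0.6 and record for 20 minutes, reading often enough to resolve the fastest decline. Correct for the controls, then compare the steepest slopes across independent repeats.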